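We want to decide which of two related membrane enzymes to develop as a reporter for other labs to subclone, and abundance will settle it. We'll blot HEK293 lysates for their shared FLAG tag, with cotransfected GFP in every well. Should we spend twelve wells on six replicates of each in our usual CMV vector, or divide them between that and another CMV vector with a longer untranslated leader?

Uneven transfection is the usual worry, but your GFP will report that. I'm more concerned that the first design picks a winner under one inherited setting. Candidates have different optima, so whichever happens to suit the setting gets a head start. An antibacterial enzyme can likewise seem useless in one buffer yet kill in another at the same pH, for unknown reasons.

Your setting is the backbone, and you could discard an enzyme that would express well in your users' plasmids.

Take the second design. Sharing a vector doesn't cancel its effect: it can restrict one coding sequence far more than its relative, possibly through the 5′ untranslated region, and a large gap can vanish elsewhere. Keep tags and Kozak sequences unchanged, use two preparations of each plasmid, and calculate the loading-normalized ratio of the enzymes within each vector. If it approaches one in the second vector, don't reject either as a poor expresser.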